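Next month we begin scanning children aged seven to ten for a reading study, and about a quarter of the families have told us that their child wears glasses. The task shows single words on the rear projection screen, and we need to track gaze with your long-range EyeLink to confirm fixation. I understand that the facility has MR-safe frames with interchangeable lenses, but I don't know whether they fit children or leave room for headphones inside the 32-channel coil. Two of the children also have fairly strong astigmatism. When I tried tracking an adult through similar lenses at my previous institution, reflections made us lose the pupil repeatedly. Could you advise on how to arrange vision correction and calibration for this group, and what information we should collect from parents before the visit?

I'd use the MR-safe frames, with a fitting and tracking trial before the study starts. Child fit and headphone clearance need checking in the actual coil.

1. Ask parents for the current prescription (sphere, cylinder and axis for each eye), pupillary distance, when glasses are worn, contact lens use, and any squint, amblyopia or nystagmus.

2. Try the frames on a seven-year-old and a ten-year-old. If headphones won't fit, use insert earphones with child-sized tips and padding, confirming adequate hearing protection.

3. Arrange correction for the two astigmatic children now, as most kits are spherical only. Use their toric contacts if they already wear them, or order metal-free prescription glasses for MR safety approval. Below about 1 D of cylinder, sphere plus half the cylinder usually suffices.

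4. Clean the lenses and tilt them slightly to move reflections off the pupil. If dropouts persist, adjust the illuminator or mirror, reset the thresholds, or try the other eye.

5. Calibrate with correction on, using five points and an animated target. Aim for validation error below 1 degree and check drift between runs. If calibration fails, monitor fixation on the eye video.

6. Have each child read sample words at task size in the bore, and allow 15 extra minutes for setup.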